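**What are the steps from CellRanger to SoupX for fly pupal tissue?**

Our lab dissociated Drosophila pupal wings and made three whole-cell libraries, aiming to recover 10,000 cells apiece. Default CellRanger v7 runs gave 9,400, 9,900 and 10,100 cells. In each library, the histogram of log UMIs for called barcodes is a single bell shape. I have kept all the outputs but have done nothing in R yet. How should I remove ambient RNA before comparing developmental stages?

**Best answer**

The standard workflow fits your data. Cell calls need extra attention when CellRanger reports far more cells than you loaded for and the histogram has a separate low-UMI peak. Those barcodes are probably empty droplets or damaged cells, and they can drive SoupX's estimate up severalfold. The remedy then is to set `--force-cells` about 20% over expected recovery and remove what remains of that peak.

All three of your counts are close to target, with a single peak apiece, so keep the automatic calls. Forcing 12,000 would only bring in barcodes that you have no reason to want.

Process each library separately, because each has its own background.

1. Read in the filtered and raw matrices, for example with Seurat's `Read10X`. Leave the raw matrix complete, since SoupX learns the ambient profile from its empty droplets.
2. Normalize a copy of the filtered data, select variable genes, run PCA, find neighbors and cluster. Check that the clusters have recognizable markers.
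3. Create the object with `sc <- SoupChannel(raw, filtered)`, using unnormalized counts for both inputs.
4. Attach the labels with `sc <- setClusters(sc, clusters)`, where `clusters` is a vector named by barcode.
5. Run `sc <- autoEstCont(sc)`. In clusters that should not express certain markers, this roughly divides the observed marker counts by the number expected if all the RNA were ambient.
6. Examine the estimate and its diagnostic plot. Whole-cell preparations commonly fall between 0 and 10%, and a much larger value deserves investigation before you subtract anything.
7. Produce the corrected matrix with `out <- adjustCounts(sc)`. Add `roundToInt = TRUE` if your downstream tools require integers.
8. Compare a few familiar markers before and after correction. They should fade in unrelated clusters and stay strong where they belong.

You can then carry out your normal quality control, merge the libraries and compare the stages.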